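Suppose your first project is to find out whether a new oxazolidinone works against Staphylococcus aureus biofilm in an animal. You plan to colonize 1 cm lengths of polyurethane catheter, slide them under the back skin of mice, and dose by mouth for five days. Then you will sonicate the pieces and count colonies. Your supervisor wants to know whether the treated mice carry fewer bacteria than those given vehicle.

Run a pilot with intact tubes and tubes split lengthwise, side by side in every mouse. Why bother? Because intact tubes may make a working drug look useless. Vancomycin can fail against S. aureus in intact pieces yet lower counts on split ones, though we don't know for certain that the splitting is responsible.

So cut your pieces from one batch and split half before you inoculate. Give each form its own pocket, and remember this detail: the split piece goes in lumen down, against the tissue. When untreated counts level off, start separate groups of several mice on vehicle, your compound or a reference antibiotic. For each form, average the log10 counts within each mouse, then take vehicle mean minus treated mean. Repeat the pilot, since runs vary.

Now judge each drug on its own. If neither form responds, look at dose, susceptibility and biofilm tolerance. If they respond alike, keep the tubes whole. If split pieces respond clearly better, use those and report activity against tissue-exposed biofilm.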